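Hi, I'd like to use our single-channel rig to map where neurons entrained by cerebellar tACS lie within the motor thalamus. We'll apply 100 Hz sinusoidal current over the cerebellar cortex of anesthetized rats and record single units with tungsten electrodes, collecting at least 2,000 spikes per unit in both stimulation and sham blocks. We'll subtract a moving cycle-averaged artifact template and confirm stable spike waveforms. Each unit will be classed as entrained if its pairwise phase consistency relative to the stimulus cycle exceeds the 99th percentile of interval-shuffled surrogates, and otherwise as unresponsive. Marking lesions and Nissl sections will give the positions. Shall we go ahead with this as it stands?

The first question is whether the test is sensitive enough. With 2,000 roughly independent spikes, the 99th percentile of the null corresponds to a vector strength near 0.05, so even weak locking to one phase should be detected. Bursting under anesthesia reduces the effective sample size, but interval shuffling largely accounts for it. Shuffling could preserve locking if intervals were exact multiples of 10 ms, but ordinary synaptic jitter accumulates along the shuffled train and destroys the alignment.

The stimulus artifact could create false locking by hiding spikes at certain phases. However, a 100 Hz sinusoid lies below the spike band, and template subtraction with waveform checks is a reasonable defense provided the amplifier does not clip. Lesions and Nissl sections are adequate for regional localization.

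The remaining question is whether every entrained unit has a single preferred phase. The cerebellar cortex is folded, so Purkinje cells on opposing walls of a folium have opposite orientations in the field and can be excited on opposite half-cycles. Their effects converge through the cerebellar nuclei, so a thalamic neuron could plausibly fire at two phases about 180° apart. Pairwise phase consistency averages the cosine of the phase differences between spikes. With two equal, opposite peaks, half the pairs contribute +1 and half contribute −1, giving approximately zero however precise the locking. Such a unit would be labeled unresponsive. Its prevalence here is unknown, but because the balance of inputs may vary with position, the error could distort the map itself.

The recordings can go ahead, but the classification should change first, since it risks presenting strongly entrained regions as unresponsive. Phase consistency should be calculated on both the original and the doubled phases, with the larger value compared against the 99th percentile of that same maximum in the surrogates. Applying the identical test to sham blocks checks its false-positive rate without any extra recording.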